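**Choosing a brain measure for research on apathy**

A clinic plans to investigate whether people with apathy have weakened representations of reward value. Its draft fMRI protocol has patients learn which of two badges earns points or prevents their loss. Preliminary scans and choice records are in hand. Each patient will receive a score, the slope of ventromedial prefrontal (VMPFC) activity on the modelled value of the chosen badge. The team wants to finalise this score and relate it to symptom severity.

Add a confidence rating to every trial, and estimate the value slope with confidence in the same model. Confidence rises with chosen value and also correlates with VMPFC activity, so the draft score could make altered confidence signalling look like impaired valuation. Neither accuracy nor speed is an adequate substitute.

Before feedback, have patients rate the probability that they chose the better badge, from 50% to 100%. Obtain values from the best of several learning models, confirming that it reproduces the learning curves, since poor estimates favour confidence. Z-score both variables within patient and run, keeping gain and loss trials together. Let both modulate one cue regressor, with serial orthogonalisation disabled.

Extract both coefficients from an independent VMPFC mask, test each against zero, and compare them with a paired t-test. Check the regressors' correlation, because strong overlap makes individual scores noisy. Then relate both coefficients to apathy.

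Interpret an association as specific to value only if it holds for the adjusted value slope. Its absence would not prove valuation intact, as ratings may themselves carry value information that the learning model misses.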